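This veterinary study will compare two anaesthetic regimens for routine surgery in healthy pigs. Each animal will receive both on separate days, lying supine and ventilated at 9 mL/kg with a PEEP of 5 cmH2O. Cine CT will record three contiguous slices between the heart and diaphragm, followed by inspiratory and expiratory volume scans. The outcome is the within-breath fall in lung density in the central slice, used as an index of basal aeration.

Interpretation: We will regard each raw fall as probably conservative. Just above the porcine diaphragm, density increases in the hilar direction by approximately 3 HU/mm. As the diaphragm descends, denser lung replaces the tissue first imaged, so simple subtraction misses some of its change. A regimen that permits more movement could consequently appear to aerate less.

Estimation: After applying one exclusion rule for large vessels and bronchi, we will regress the three inspiratory slice means on cranial position to obtain the slope g. Visually checked deformable registration of the volumes will provide mean caudal displacement d, overall and by ventral-to-dorsal third. For each animal and regimen, adjusted change will equal (inspiratory HU − expiratory HU) − g × d. We expect this to enlarge falls by roughly 5–15 HU. Paired comparisons will be reported for raw and adjusted values.

Verification: Findings elsewhere are inconsistent, and the adjustment is not directly validated. We will therefore confirm the sign of g in each session and compare g × d with the gap between fixed-plane and tracked changes in the volumes.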